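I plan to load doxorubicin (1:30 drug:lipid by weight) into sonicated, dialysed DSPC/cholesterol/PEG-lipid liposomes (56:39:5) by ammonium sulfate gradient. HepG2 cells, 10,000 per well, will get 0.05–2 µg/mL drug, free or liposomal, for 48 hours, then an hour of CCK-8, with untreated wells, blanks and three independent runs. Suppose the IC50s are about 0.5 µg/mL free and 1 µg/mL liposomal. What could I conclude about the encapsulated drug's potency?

The comparison assigns all loss of CCK-8 signal to doxorubicin, so the first question is whether the carrier could contribute. At 1:30, the liposomal IC50 brings 30 µg/mL lipid and the top dose brings 60 µg/mL, roughly 45 and 90 µM. To distort the comparison appreciably, that lipid would have to suppress the signal by tens of percent. Saturated phosphatidylcholine, cholesterol and a little PEG-lipid are generally well tolerated at such levels. Dialysis removes external ammonium sulfate and residual solvent, and even complete release of the trapped salt would give only roughly 0.1 mM ammonium, well below the millimolar levels that trouble cells. Empty liposomes would confirm this, but carrier toxicity is unlikely to explain the result.

A second question is what form of the drug reaches the cells. Doxorubicin must leave the liposome to act, whether in the medium or after uptake, and any that was never loaded acts immediately. For unloaded drug alone to explain a twofold IC50 difference, about half the dose would have to be outside. Gradient loading at this modest ratio usually exceeds 90% when performed above the lipid transition, at around 60 °C, so that is unlikely, and a routine encapsulation measurement would settle it. Release during the 48 hours is part of how the formulation works, although this assay cannot show where it occurs.

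With those IC50s, the reasonable conclusion is that liposomal doxorubicin remains cytotoxic and is about half as potent as free drug, per unit of total doxorubicin, against HepG2 cells over 48 hours. The killing can be attributed to the drug, and the shift is consistent with slower or incomplete availability from the liposomes. It does not imply that the released molecule is less active, or predict the ranking in vivo.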